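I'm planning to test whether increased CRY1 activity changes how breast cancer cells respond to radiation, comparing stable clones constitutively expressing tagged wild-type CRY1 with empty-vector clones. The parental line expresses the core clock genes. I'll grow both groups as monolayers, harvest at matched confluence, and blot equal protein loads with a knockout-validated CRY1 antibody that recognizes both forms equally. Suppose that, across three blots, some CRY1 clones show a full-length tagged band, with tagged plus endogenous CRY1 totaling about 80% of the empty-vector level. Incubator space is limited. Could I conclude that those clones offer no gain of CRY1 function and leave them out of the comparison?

Your blot measures CRY1 abundance averaged over all the cells at the moment of harvest, so it matters whether a total of 80% could also come from cells with extra CRY1 activity.

The antibody is validated and sees both forms equally, which rules out underdetection of the tagged protein. The full-length band shows that the construct is expressed, and matched confluence limits differences due to growth state. Three blots may not distinguish 80% from 100%, but they do argue against a large increase in the average.

The difficulty is that CRY1 represses CLOCK–BMAL1 and thereby its own transcription. In a line expressing the core clock genes, active tagged CRY1 could suppress the endogenous protein and leave the total near or below the control level. Your result already implies that endogenous CRY1 has fallen, since it makes up only part of that 80%. Clonal variation could explain this, but so could a transgene that is working well.

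Timing matters too. If these cells cycle, which clock gene expression alone does not establish, an unsynchronized control monolayer averages cells at their CRY1 peak with cells at their trough. Constitutive expression can fill in that trough, maintaining repression when it would normally lift, without raising the mean. Lower PER levels following such repression could also reduce CRY1 stability. An inactive tagged protein remains possible, but total abundance cannot separate that case from these others.

So you cannot conclude that there is no gain of function, and dropping the clones on this basis risks discarding ones in which the transgene is doing just what you wanted. Keep them, freezing stocks to spare the incubator, and choose among them by qPCR for CLOCK–BMAL1 targets such as PER2, DBP and NR1D1 at several times across a day after synchronization. Clones showing sustained repression relative to your empty-vector clones belong in the radiation comparison, whatever their total on the blot.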